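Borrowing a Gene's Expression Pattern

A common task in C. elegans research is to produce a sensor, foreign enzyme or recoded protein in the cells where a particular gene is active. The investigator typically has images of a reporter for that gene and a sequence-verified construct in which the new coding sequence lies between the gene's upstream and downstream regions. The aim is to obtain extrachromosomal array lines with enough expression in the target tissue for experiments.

Co-inject the gene's native introns as short PCR fragments, unless the construct retains them or the flanks are known to suffice. Replacing a coding region discards its introns, along with any tissue-specific elements inside them. Synthetic introns raise general expression without restoring those elements. The glb-12 flanks, for instance, drive somatic gonad expression only with native introns present. Separate fragments can meet this need, presumably because injected DNA joins into one array.

1. Identify the reporter that established the pattern. If it contained the entire genomic gene, it does not show that the flanks work alone.
2. Amplify the introns from genomic DNA and purify the products. For glb-12, make one for intron 1, one for introns 2 and 3, and one for intron 4. For an untested gene, include every intron.
3. Combine each fragment at 2–6 ng/µL with the construct, using 50 ng/µL for sensors or 25 ng/µL for rescue and enzyme constructs. Add a marker such as myo-2p::mCherry at 2.5 ng/µL. Count the fragments when calculating carrier DNA.
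4. Do this for every construct that has these flanks and lacks the native introns, including RNAi-resistant rescue genes. Otherwise, a silent transgene may be mistaken for an inactive protein.
5. Image at least ten animals from several lines, alongside a full genomic reporter and lines without fragments. Only fluorescence in the target tissue counts. Because arrays are mosaic, restrict sensor readings to animals that clearly express there.

Support for this practice comes from linear PCR constructs sharing one gene's flanks. The size of the effect, the responsible intron and the mechanism remain unknown, which makes the imaging controls important. If a circular plasmid expresses poorly, try a linear cassette or build the introns in. For single-copy insertion, the required introns must lie within the inserted construct.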